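Dear colleague,

A slice of adult spinal cord half a millimetre thick, kept at room temperature, can need ninety minutes in the blocker ZD7288 before the targeted current is nearly gone. Slow passage through the tissue probably contributes. Anyone stopping at fifteen minutes, as for thin, warm slices, could call susceptible neurons resistant.

Chemists can be similarly unfair to copper mesh when they grind it with bulky molecules to couple them. A brief run without additives yields little. Adding ascorbate, which may free active copper, and milling for six to eight hours can give a good yield from the same metal.

Each system is able to respond, and is judged before it has done so. Keep that in mind for your project.

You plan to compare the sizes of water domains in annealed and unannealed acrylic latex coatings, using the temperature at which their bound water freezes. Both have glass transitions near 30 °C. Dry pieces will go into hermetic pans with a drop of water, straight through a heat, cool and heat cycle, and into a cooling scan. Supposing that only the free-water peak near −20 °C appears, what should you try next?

That would be a negative result obtained after one short wait, and such a result cannot separate a sluggish sample from an incapable one. Your water has to enter the polymer much as the blocker enters tissue. Deciding that the coatings form no freezable domains would be like discarding the mesh, and would cost you a workable comparison. Don't borrow the chemist's additive, though, since a wetting aid could alter the domains you want to study.

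Films like yours, wetted in the pan and scanned promptly, can lack the bound-water peak even after cycling, probably because too little water has penetrated. Take fresh pieces of equal thickness, weigh them, and leave them under plenty of deionized water for a week, tracking the mass of companions each day. Only then seal and cycle them. Search the following cooling scan, at 5 °C/min, between −40 and −50 °C, where a colder peak would suggest relatively smaller domains. If either coating still shows nothing there, extend the immersion for both.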